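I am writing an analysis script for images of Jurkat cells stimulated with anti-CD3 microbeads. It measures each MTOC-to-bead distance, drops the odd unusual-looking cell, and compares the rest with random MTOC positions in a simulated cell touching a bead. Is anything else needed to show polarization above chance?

Your simulation assumes external beads, but Jurkat cells can engulf them efficiently. An internal bead is much likelier to lie near the MTOC by chance, and discarding many such cells could leave a skewed sample.

Plan on stimulating with anti-CD3 on flat glass. Have the script identify MTOCs centered at that surface in z-stacks, with cutoffs taken from non-activating adhesive glass.

The actual bias has not been quantified. Keep your bead results only if membrane-stained stacks show that uptake is rare, and then analyze surface contacts alone.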